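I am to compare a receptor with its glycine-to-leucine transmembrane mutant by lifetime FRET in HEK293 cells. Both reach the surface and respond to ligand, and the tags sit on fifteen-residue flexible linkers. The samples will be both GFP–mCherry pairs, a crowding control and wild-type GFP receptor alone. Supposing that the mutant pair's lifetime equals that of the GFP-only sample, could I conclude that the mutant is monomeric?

That inference takes a number from one protein and treats it as known for another. If I pin down something uncertain, whatever I leave free has to carry the error. Population geneticists meet this when they impose discrete generations on a continuous culture: the curve fits beautifully, but a strongly beneficial variant seems to arise several times too often.

My pinned number is the donor lifetime, and my free one is efficiency. If the mutant's GFP starts out longer-lived, real quenching could bring it down to just the wild-type baseline. I would calculate zero and call an associating receptor a monomer.

Can I dismiss that because the tag is distant and the receptor works? No. Transmembrane substitutions can come with baseline shifts as large as FRET under exactly those conditions, and without a known cause I can't predict which will. I'll add a mutant donor-only transfection to each session and read it at the membrane with the same settings. If it differs from wild type beyond replicate scatter, I'll verify the construct and record its emission spectrum. Either way, the mutant's efficiency gets calculated against the mutant's own baseline.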